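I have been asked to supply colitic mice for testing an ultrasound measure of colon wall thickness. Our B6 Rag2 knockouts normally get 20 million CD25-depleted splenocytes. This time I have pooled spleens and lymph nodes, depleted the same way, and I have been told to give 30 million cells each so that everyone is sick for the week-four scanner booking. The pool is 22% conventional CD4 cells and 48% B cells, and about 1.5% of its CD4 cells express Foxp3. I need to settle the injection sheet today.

First I must turn those percentages into cells per mouse. Thirty million times 0.22 gives 6.6 million conventional CD4 cells, accompanied by about 14 million B cells and the Foxp3+ cells that escaped depletion.

That could leave me with nothing to image. Around 6 million conventional cells, given with 10 million B cells and about 1% CD25−Foxp3+ cells among the CD4s, can rebuild regulatory T cells, partly by conversion, and prevent colitis. Adding cells for insurance is a habit from purified CD4 transfers that I cannot borrow here.

I want about 3 million conventional cells, so I will write down 3 ÷ 0.22, or roughly 14 million total. If anyone needs more T cells, I will remove the B cells first.

These numbers rest on limited evidence with spleen cells, so I should pilot my pool beside our usual preparation. I will check Foxp3 among blood CD4 cells on days 14 and 28 and take colons on day 28, since weight gain and blood values can both hide inflammation.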